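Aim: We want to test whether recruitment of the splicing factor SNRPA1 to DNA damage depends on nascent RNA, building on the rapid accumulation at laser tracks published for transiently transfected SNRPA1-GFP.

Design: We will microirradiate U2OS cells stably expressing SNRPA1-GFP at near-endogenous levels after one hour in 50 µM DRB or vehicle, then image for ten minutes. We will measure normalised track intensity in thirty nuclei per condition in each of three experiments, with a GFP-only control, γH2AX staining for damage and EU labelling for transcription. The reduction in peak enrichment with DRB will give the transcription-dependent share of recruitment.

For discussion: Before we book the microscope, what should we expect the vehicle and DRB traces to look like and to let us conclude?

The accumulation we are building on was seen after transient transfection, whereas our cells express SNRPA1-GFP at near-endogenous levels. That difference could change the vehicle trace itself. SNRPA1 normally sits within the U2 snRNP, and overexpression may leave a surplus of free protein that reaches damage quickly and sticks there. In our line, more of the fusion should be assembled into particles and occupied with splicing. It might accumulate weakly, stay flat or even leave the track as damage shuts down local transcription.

The same argument makes us ask whether DRB removes only a possible tether. Nascent RNA is also what keeps SNRPA1 busy throughout the nucleus, so blocking transcription should free some of it, creating the surplus that our line otherwise lacks. There is thus a good chance that the vehicle trace will stay close to baseline while the DRB trace rises soon after irradiation.

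Our calculation would then divide a negative reduction by an enrichment near zero. More nuclei would not help, and neither EU nor γH2AX staining can separate a gain in available protein from a loss of binding sites. This comparison cannot tell us what share of recruitment depends on transcription.

We should book a smaller session that keeps both vehicle and DRB, with the aim of seeing whether inhibition uncovers recruitment, and add transiently transfected cells at the same laser settings. Stripes with DRB and higher expression, beside a flat vehicle trace, would point to a limiting free pool. They would not establish that recruitment is independent of RNA.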